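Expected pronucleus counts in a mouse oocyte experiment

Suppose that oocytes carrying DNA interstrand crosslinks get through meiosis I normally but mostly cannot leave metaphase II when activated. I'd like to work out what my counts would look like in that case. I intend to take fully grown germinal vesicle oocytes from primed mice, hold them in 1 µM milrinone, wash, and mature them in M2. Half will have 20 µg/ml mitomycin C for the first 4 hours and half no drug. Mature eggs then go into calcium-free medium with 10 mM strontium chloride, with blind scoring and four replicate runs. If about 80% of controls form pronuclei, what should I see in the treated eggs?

The expected count depends on how many treated oocytes acquire crosslinks and whether pronuclei faithfully report exit from metaphase II. Strontium drives calcium oscillations that trigger cyclin B destruction, followed by second polar body extrusion and pronucleus formation. An egg unable to leave metaphase II keeps its chromosomes condensed and forms no pronucleus, so the readout suits the hypothesis.

One concern is that mitomycin C needs reductive activation, and a short exposure might leave many oocytes undamaged. To hide a strong block, a large share would have to escape crosslinking. That is unlikely after 4 hours at 20 µg/ml, a dose at or above those routinely used to arrest feeder cells. Condensed chromosomes can still be crosslinked, and the lesions are unlikely to be cleared completely before activation.

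Another concern is that eggs matured in vitro can respond poorly to strontium, or extrude a polar body and arrest again without a pronucleus. Control activation of 80% shows that general failure of this kind affects at most about a fifth of eggs. Since meiosis I is assumed to be normal, treated eggs should also be of comparable age at activation. Scoring the second polar body alongside pronuclei separates partial activation from a true failure to exit.

Under the stated hypothesis, both groups should yield similar numbers of mature eggs, but only a minority of treated eggs should form pronuclei. The expected rate is 80% multiplied by the fraction escaping the block. As a rough illustration, a block in 75–90% of eggs gives 8–20% with pronuclei, or 4–10 of 50 treated eggs against 40 of 50 controls, about 6–8 hours after activation begins. Without cytochalasin, activated eggs should usually have one pronucleus and a second polar body, while blocked eggs should have neither. A treated rate near 80% would count against the hypothesis.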